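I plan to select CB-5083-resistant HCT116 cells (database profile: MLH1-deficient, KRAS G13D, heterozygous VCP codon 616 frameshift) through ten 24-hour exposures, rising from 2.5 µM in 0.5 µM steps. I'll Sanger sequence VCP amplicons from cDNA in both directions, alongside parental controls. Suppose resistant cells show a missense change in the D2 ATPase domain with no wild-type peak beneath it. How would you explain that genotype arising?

My first instinct is to invoke mutation followed by loss of heterozygosity. But if that were wrong despite clean traces in both directions, where would the error lie? I'd look at the choice of cDNA, which only reports transcripts that survive.

These cells already carry a frameshift at codon 616 of 806. That should create a premature stop well upstream of the last exon junction, triggering nonsense-mediated decay. Reducing that transcript to roughly a tenth or a fifth of the total would bury it in Sanger background, which is quite plausible. The parental control would simply look wild type.

Could there be two genuine hits? MLH1 deficiency raises the point mutation rate, but identical independent changes remain improbable. Loss of heterozygosity is possible, but offers little advantage when the other allele is already nonfunctional.

I'd therefore explain this as a single missense mutation on the only functional allele, selected by CB-5083, with the frameshifted allele's RNA degraded. The cells are probably compound heterozygous and functionally hemizygous. To confirm it, I'd sequence genomic DNA, expecting both the missense change and the frameshift to be heterozygous. Blocking decay with cycloheximide should also restore the missing wild-type peak in cDNA.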